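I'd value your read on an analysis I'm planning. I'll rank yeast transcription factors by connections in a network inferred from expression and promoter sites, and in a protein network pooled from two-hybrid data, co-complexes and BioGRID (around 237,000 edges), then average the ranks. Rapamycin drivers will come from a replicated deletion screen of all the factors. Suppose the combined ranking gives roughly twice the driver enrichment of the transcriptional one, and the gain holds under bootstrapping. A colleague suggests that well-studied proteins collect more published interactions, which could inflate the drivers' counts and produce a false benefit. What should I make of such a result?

I'd start with where the driver labels come from. If they were collected from the literature, fame could determine both the labels and the interaction counts, and the comparison would be circular. Here every factor is deleted and tested, so an obscure one has the same opportunity to score as a famous one. Extra interactions help the ranking only if they fall on factors that really affect the rapamycin response.

Your colleague still has an indirect route, because factors with strong phenotypes attract study, and TOR targets such as Gln3 have had plenty. To explain the whole doubling, that attention would have to lift drivers past the many equally familiar cell-cycle, mating and metabolic regulators, with connectivity otherwise contributing little. A network of 237,000 edges averages roughly 80 per yeast protein and must come largely from high-throughput work, although targeted studies can matter for sparsely connected factors. Using ranks also limits the influence of a few enormous counts. I'd expect some contribution from attention, and bootstrapping would preserve it, but even then the factors moved up the list would be real drivers.

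I also wonder whether the BioGRID set includes genetic interactions, since those track deletion fitness and would overlap with what the screen measures. Filtering to physical interactions settles that easily. There is also a good reason for physical data to help: TOR controls many factors through phosphorylation, binding partners and localisation, which expression captures poorly.

I would read the result as a real, roughly twofold improvement in prioritising rapamycin drivers among these yeast factors. It would not by itself show that having more partners makes a factor a driver, or that the gain transfers to a poorly studied organism. For those broader claims, I'd repeat the ranking with systematic physical screens alone and adjust for publication count.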